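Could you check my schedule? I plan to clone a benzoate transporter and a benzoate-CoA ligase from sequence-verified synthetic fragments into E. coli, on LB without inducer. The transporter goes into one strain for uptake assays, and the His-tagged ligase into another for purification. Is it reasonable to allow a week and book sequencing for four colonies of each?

Synthesis errors are the usual reason to book more, but your fragments are already verified.

I paused instead over your reliance on uninduced genes staying quiet. Repression leaves a trickle of expression, which can do harm if its product accumulates. A transporter and ligase together can be unclonable on LB, probably because they turn traces of benzoate derivatives from yeast extract into a thioester that locks up CoA. Such a pair is easier to obtain with a thioester-consuming enzyme added.

That difficulty, however, arises when uptake and activation share a cell. Yours go into separate strains, and each gene can be cloned alone. Assemble the two plasmids in parallel, plate on LB, and keep your week and your four colonies apiece.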